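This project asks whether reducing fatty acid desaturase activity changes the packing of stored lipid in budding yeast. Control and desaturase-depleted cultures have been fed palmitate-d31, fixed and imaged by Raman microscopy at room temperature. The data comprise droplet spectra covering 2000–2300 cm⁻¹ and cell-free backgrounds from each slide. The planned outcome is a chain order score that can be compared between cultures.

Scores read hastily from palmitic acid-d31/oleic acid standards could misrepresent the most ordered droplets. Palmitate loading can produce a narrow, low-wavenumber band that those mixtures fail to match. We will therefore use DPPC-d62/DOPC phospholipid standards, whose ordered end is pure DPPC-d62.

**Standards.** We will combine the lipids in chloroform at x = DOPC/DPPC-d62 = 0, 0.5, …, 8, dry them on calcium fluoride, and check uniformity at about ten positions per spot at room temperature.

**Validation.** Support for this scale comes from fixed HeLa cells and rests mainly on overlays. Before scoring yeast, we will confirm that it reproduces droplets from both conditions, with tolerances set from our replicates.

**Estimation.** Slope-corrected, normalized standards will define a continuous reference y(x) through piecewise cubic Hermite regression with knots at 0, 2, 4, 6 and 8. Spectra with adequate signal will be fitted by least squares as αy(x) + βb + γν + δ, with background b, wavenumber ν and nonnegative α and β.

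**Reporting.** We will compare x between cultures as an order index, discounting differences at high x. We will inspect residuals and count droplets peaking below pure DPPC-d62 separately as out of range.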